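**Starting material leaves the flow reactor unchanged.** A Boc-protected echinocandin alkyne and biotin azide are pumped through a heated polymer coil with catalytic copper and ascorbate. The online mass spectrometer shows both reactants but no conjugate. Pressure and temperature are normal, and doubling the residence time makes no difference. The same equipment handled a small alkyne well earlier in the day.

**Likely cause.** Echinocandins can bind metals. Their closely spaced hydroxyls and amides survive amine protection and may withhold copper from the reaction. Extra time in the coil achieves little without active catalyst.

**Remedy.** Put a ligand in the copper feed, and do so from the first run with any metal-binding peptide. Begin with an estimated 0.2 equivalents of copper(I) iodide premixed with 0.2 of 2,2′-bipyridine, plus 0.4 of sodium ascorbate. Aim for 8 mM peptide and two equivalents of azide in argon-purged DMF. Try this in a vial for two hours, warming to 60°C if needed, and make sure feeds are free of solids before pumping. Collect only when the summed reactant mass appears.

**If the fault persists.** Run the small alkyne with biotin azide, alone and spiked with peptide. If only the spiked run fails, try more copper-ligand complex, THPTA or TBTA. If both fail, replace the reagents and look for air leaks.

**Limits.** Supporting evidence is sparse and inconsistent across laboratories. Verify the benefit by comparing injections with and without ligand.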